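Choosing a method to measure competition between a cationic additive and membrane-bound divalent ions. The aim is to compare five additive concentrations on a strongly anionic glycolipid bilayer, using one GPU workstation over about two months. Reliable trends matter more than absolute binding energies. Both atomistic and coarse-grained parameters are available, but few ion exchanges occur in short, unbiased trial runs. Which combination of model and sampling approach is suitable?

I'd use the coarse-grained model with Hamiltonian replica exchange for the five concentrations, then check the extremes atomistically. Converging the whole series atomistically is unlikely on one workstation.

1. Build a small bilayer with 30 to 50 glycolipids per leaflet. Keep background salt fixed and include excess divalent ions in enough water to act as a reservoir.
2. Spend a week tuning 8 to 12 replicas that progressively weaken ion and additive attraction to the headgroups. Aim for 20 to 30% acceptance and frequent unbinding in the top replica.
3. Check mobility at each concentration. In Martini 2 lipopolysaccharide, calcium depletion can freeze headgroups and their water. Polymyxins promote this, which may reverse the apparent trend. Your system may differ, so look for sharp spots in time-averaged ion, sugar and water density maps, and headgroup fluctuations well below the additive-free value. Compare only conditions that stay mobile.
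4. Allow four weeks for production, starting near 1 µs per replica. Run each concentration twice, once with ions bound first and once with additive bound first. Agreement between them is your best convergence test, provided neither has frozen.
5. From the unmodified replica, plot bound divalent ions per lipid against free additive concentration, since binding heavily depletes a small box.
6. Use the remaining time to backmap the extremes and alchemically transfer an ion from several sites to bulk, checking that the additive shifts binding in the same direction.

If coarse-grained ions exchange dozens of times in a 10 µs trial, plain repeats are simpler and sufficient. If you need to distinguish magnesium from calcium, or the models disagree, use atomistic alchemical calculations at three concentrations, because coarse-graining misses dehydration. Do the same if freezing prevents the comparison.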